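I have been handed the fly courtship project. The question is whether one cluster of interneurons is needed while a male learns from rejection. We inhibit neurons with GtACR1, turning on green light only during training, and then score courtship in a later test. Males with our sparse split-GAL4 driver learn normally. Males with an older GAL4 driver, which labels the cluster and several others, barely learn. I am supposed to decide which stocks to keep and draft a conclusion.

I am tempted to trust the sparse driver, but other neurons could cover for the cluster and give me a false negative. I need to keep the older stock, because it has a defect I can dissect. I will add GtACR1 RNAi under an independent LexA driver for the cluster, check that the channel disappears only there, and repeat the illuminated training. If learning returns while the other cells remain inhibited, the cluster contributes. I would then describe it as part of the responsible circuit, noting that the sparse driver might simply inhibit less strongly.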